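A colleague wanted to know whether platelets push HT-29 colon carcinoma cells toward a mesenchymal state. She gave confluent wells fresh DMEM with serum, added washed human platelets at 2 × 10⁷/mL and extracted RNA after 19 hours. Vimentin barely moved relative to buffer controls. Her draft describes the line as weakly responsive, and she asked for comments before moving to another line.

That description is premature, because the medium may have limited the response. DMEM contains about 1.8 mM calcium, which probably lets washed platelets activate before they reach the tumor cells. Another line would face the same problem.

She should repeat the experiment with EGTA added immediately before the platelets, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. A dose roughly equimolar with calcium, here 2 mM, can strengthen induction. That takes 9.6 µL of 100 mM stock in a final 480 µL. Close spacing matters, since going above 3 mM can almost eliminate the response.

Each dose needs wells receiving buffer, platelets or 20 ng/mL TGF-β. She should keep the dose giving the greatest platelet-induced vimentin expression without altering baseline expression, the TGF-β response or attachment. She should also compare baseline vimentin with that of other lines, since a high starting level can make fold changes small.

Support for EGTA is limited, and early activation is an inferred explanation. Her own wells with and without it will show whether it helps HT-29.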